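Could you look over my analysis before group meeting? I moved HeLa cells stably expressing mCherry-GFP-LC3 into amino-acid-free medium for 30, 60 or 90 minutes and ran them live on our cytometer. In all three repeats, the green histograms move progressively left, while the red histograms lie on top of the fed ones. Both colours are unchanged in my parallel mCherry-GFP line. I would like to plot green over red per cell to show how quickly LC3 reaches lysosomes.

Lysosomes can degrade mCherry after quenching GFP, and when both signals fall, dividing them hides flux. That calls for scoring each loss separately against cells lacking the LC3 fusion. Your red histograms stay put throughout, however, so your denominator is sound and your plan is right.

Calculate GFP/mCherry for each live single cell, take the sample median, divide by the matched fed median, and plot against time. A decline indicates lysosomal delivery. The timing of red loss varies among labs, so check those overlays again if you extend the starvation.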